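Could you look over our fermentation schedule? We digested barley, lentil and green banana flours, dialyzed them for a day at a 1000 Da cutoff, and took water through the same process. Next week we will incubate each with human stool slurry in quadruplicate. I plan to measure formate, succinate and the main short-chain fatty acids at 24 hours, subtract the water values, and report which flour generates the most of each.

A food digest can still contain organic acids after extensive dialysis. Your water control cannot account for them, so an acid that finishes above the control could have started higher still and declined throughout the run.

Your most important addition is a sample from every vessel immediately after inoculation. Centrifuge it promptly and freeze the supernatant. Compare each flour with water at this point, acid by acid, and never let one flour's baseline stand in for another's.

Calculate the flour's effect as [C(24) − C(0)] for flour minus [C(24) − C(0)] for water. Rank on that net value, giving its uncertainty and the starting concentrations. Close quadruplicates offer no protection, since all four can inherit the same acid load. Also sample at about 5, 10 and 16 hours, because formate and succinate can accumulate and then be consumed.

This carryover is not well characterized, and there is no standard correction. Check yours by assaying uninoculated digest. Its concentration times its volume fraction, plus the contributions from medium and stool, should match your baseline.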